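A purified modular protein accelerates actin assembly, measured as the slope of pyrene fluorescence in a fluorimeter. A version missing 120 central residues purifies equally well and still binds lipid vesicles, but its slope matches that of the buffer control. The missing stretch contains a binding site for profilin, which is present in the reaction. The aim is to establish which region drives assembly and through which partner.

Start from what produces the slope. In the assay's linear range, the signal is S = B + kA, where B is spontaneous assembly, k is that day's scale factor, and A is the protein's activity. Subtraction removes B and division removes k, so retained activity is (mutant − buffer)/(wild type − buffer), all from one session. Replicate variation sets how small a value differs from zero.

Now, A requires an element that is present, functional and suitably positioned. A large deletion can remove that element, disable it from next door, or alter its spacing. All three give zero, and all can spare purification and lipid binding. Zero therefore establishes only an inactive mutant. Each further step follows from this ambiguity.

1. Presence is tested with fragments. Truncate one isoform stepwise from both ends, using a common tag to match amounts. Any active fragment without the central stretch proves that stretch dispensable.

2. Neighbors are suspects, so deletions must cover both flanks as well as the stretch. Remove consecutive blocks of 10 to 25 residues and subdivide those that inactivate.

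3. The two series must agree. An internal hit supports the central stretch. A hit only in a flank, whose fragment works alone, relocates the activity. Without hits, use fragments to examine redundancy, spacing and folding.

4. Every deletion changes both sequence and length, so restore length alone with scrambled or unrelated residues. Recovery implies probable spacing, while continued loss implies that sequence probably matters. This holds only for the activity assayed.

5. A partner can be matched only to a mapped site. Compare profilin's site now, disrupt several contacts individually, and verify lost binding. Surviving activity argues against profilin.

Accept the map once replacements are tested and the required segment falls within the smallest active fragment, with its specificity preserved. The reasoning assumes that pieces tolerate cutting, so use surface substitutions within compact folds.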